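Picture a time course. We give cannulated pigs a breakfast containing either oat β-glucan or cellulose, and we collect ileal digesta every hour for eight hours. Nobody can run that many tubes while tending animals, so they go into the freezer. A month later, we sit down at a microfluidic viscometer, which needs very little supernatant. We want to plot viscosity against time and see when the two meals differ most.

Heat a portion of every supernatant to 80°C for ten minutes. That step can decide whether you see any difference at all. Once digesta have been frozen and thawed, the contribution of β-glucan can all but vanish, and your two curves may lie on top of each other. We suspect that the chains aggregate, though that remains a hypothesis.

So thaw, mix, spin at 12,000 × g for ten minutes, and make two aliquots. Seal and heat one, mix it, and let it cool. Run both at a common temperature and shear rate, choosing chips that can cope with liquid over a hundred times thicker.

Do the cellulose tubes need heating too? Yes, because you should expect even controls to thicken about twofold. At each hour, take heated oat minus heated cellulose, and show the unheated curves alongside.

Finally, be careful what you call that peak. It marks the greatest thickening you could recover. To learn whether the intestine experienced the same viscosity, measure a few samples straight from the cannula.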